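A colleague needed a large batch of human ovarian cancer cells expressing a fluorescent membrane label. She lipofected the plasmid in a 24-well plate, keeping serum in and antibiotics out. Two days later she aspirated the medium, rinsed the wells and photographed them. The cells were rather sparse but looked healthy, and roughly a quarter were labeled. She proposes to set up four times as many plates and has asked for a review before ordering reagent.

The cells still attached after lipofection are only the survivors, and in a sensitive line half or more of the culture may already have died by caspase-dependent apoptosis. Her rinse would have removed those cells. Serum and the absence of antibiotics do not necessarily prevent this death, and extra plates would repeat it. She should first try blocking caspases, which can raise both survival and the labeled fraction, although the reason expression improves is unsettled.

1. Dissolve the pan-caspase inhibitor Q-VD-OPh in DMSO at 50 mM. Z-VAD-FMK is an alternative.
2. Twenty minutes before transfection, bring the complete medium to 100 µM inhibitor. Stock volume is final concentration times well volume divided by stock concentration, so a 500 µL well takes 1 µL and contains 0.2% DMSO.
3. Add the complexes directly to that medium.
4. Maintain the inhibitor until readout or for 48 hours, whichever is sooner, and supplement any replacement medium. Starting early and keeping it present are the essential parts.
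5. If the cells are needed for longer, wash twice at 48 hours and return to ordinary medium.

The benefit has been shown in very few cancer lines, and is not established for reagents other than Lipofectamine 2000 or for long-term growth. She should therefore compare triplicate wells with inhibitor or matched DMSO, plus untransfected controls. Including 10 and 30 µM will show whether less works equally well.

At harvest, she should pool floating and attached cells and measure dye exclusion and fluorescence. Her yield is the total count multiplied by the viable fraction and by the labeled fraction of viable cells. Less cleaved PARP or a smaller sub-G1 population would confirm that apoptosis was suppressed.

She should expect little gain if death proves slight or independent of caspases. Rescued cells may still be stressed, so signaling measurements need caution, and apoptosis experiments are ruled out.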